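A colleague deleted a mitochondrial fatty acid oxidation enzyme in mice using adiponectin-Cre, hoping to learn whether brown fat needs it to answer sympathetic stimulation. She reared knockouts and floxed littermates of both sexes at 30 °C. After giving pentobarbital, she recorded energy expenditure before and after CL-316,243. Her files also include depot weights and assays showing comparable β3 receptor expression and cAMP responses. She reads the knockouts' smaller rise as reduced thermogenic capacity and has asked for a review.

The customary assay uses pentobarbital to silence movement and handling noise, and its weakness is that the drug also depresses circulation and breathing. This matters when one group has lost sympathetic function across the body. Those mice probably cannot sustain oxygen delivery, so they can appear deficient with normal brown fat and should be tested awake.

Her deletion is driven by adiponectin-Cre, which targets adipocytes. Both genotypes retain their autonomic control of the heart and lungs, so that concern does not apply. Her receptor and cAMP data also show that CL has a working pathway to act on. The anesthetized assay was a sound choice, and she should finish it in the ordinary way.

1. Confirm from the run sheets that every mouse was weighed, received the same approved pentobarbital dose per kilogram, and was kept at about 33 °C. Cooling would alter the metabolic rate.
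2. Check that each trace had settled before CL was given at 1 mg/kg subcutaneously, and that recording continued through the sustained response.
3. Choose one averaging window for all animals. Calculate induced energy expenditure (EE) as the window mean minus that mouse's baseline.
4. Fit `induced EE ~ genotype * sex + body mass`, and report the genotype contrast for each sex with its confidence interval.
5. Locate the defect with the usual tissue work. Measure oxygen use in fresh collagenase-digested brown fat at rest and after sequential CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM), pairing genotypes and swapping chambers. Present basal and basal-normalized rates alongside depot weights, UCP1, and respiratory chain proteins.

Warm rearing means that unequal cold recruitment is an unlikely explanation. If the adjusted contrast holds, she can report reduced CL-stimulated thermogenic capacity from the recordings she already has, with no need for an awake cohort.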